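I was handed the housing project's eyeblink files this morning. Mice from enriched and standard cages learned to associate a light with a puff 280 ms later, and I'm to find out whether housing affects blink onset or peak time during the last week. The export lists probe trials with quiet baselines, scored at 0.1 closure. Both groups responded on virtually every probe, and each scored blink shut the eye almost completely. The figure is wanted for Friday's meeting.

My first question is whether these latencies all belong to learned blinks. I would doubt it if one group responded rarely or feebly. A cutoff this low can pick up slight, aimless lid flickers, which would be overrepresented in the weaker group and could pass for faulty timing. I would then need each trial's size in my model.

But these animals all respond reliably, and everything scored is close to a full closure. There is no pool of barely qualifying events, and neither housing group is the weaker learner during this week. Adjusting for size would have nothing to correct, and raising the cutoff would keep the same trials.

So I'll run the standard analysis, `latency ~ housing + factor(session) + (1|mouse) + (1|mouse:session)`, on onsets and then on peaks, adding a cage term where animals lived together. For consistency of timing, I'll compare each animal's standard deviation divided by its mean. Friday's figure will show the housing differences with confidence intervals, with response rate and size in their own panels. If latency clearly shifts, I'll call it a timing effect.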